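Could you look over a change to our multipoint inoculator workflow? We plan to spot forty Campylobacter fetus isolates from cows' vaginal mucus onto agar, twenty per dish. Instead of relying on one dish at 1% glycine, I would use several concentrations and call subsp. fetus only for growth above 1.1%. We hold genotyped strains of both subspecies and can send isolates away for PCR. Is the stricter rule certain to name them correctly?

A quick call from the 1% dish would label any venerealis that grew there as fetus, hiding a notifiable infection. Venerealis, including biovar intermedius, can grow at that level, although the evidence is too sparse to say how often.

No, the stricter rule is not certain. It is a sensible first try with no proven advantage, and it can confuse fetus and intermedius in either direction. The boundary may also move with your agar or the inoculum your pins deliver.

Spot several genotyped strains of each subspecies, especially intermedius, onto duplicate dishes at 0, 1.0, 1.1, 1.2 and 1.5% glycine. Match the suspension densities and have someone read the spots blind.

If venerealis grows at 1% but stops short of fetus, put the cutoff in that gap. If only fetus grows at 1%, keep your old cutoff. If the limits overlap or duplicates differ, record the subspecies as undetermined.

A small panel can miss tolerant strains, and yours are bovine reproductive isolates. Treat the spot results as presumptive and send all forty for genetic confirmation.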